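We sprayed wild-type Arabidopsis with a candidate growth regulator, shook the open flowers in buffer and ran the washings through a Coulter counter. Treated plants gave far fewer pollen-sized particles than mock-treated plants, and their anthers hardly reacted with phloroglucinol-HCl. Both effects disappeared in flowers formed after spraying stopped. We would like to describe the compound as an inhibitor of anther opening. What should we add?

Your counter sees only grains that wash out and fall within its size window. Sealed anthers and open anthers containing shrivelled pollen would both read low. The colour test cannot choose between them, since it depends largely on coniferaldehyde residues and can fade in lignified walls that open perfectly well. Recovery after spraying, like genetic complementation, may simply reverse two independent effects.

Look at the anthers themselves in at least three plants per treatment. Most importantly, cut toluidine blue sections through stages 11 to 13 to see whether the septum and stomium open on time and when any pollen disappears. Pair these with Alexander staining of unwashed, intact anthers, scoring full purple grains against empty green walls. Then compare endothecium autofluorescence in cleared samples, exciting at 405 nm and recording 420–530 nm without changing settings. A preserved signal argues against major lignin loss.

Use your proposed description only if treatment prevents or delays opening while pollen remains inside. If the anthers open on schedule around collapsed grains, report that the compound causes pollen abortion, and give the weak staining as a separate observation.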